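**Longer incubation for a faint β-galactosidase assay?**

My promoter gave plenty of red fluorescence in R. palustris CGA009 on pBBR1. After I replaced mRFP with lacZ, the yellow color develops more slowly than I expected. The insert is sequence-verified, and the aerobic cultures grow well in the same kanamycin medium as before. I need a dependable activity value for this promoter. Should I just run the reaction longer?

**Best answer**

A longer reaction gives more color, but you may be dividing it by a cell density made up largely of cells without plasmid. In CGA009, kanamycin is as good as gentamicin for pBBR1 carrying mRFP, yet it can fail to maintain the lacZ version. A move to RSF1010 can cause the same trouble.

Rebuild with gentamicin resistance, select at 300 µg/mL, and keep the reporter insulated from marker transcription. Then harvest both lacZ strains in mid-exponential growth and run qPCR on total DNA, using standards with 90–110% efficiency. Marker copies divided by copies of the chromosomal gene dxs gives plasmids per chromosome. If that is under one, the activity is not a fair measure of your promoter.

Alongside this, treat wild type with each antibiotic, note how soon growth ceases, and look for survivors over ten days on plain plates. Gentamicin should act sooner and more permanently. Whether that difference causes the plasmid loss is unproven, so let the copy number of your own construct decide. Raising the kanamycin dose is no established fix and slows growth.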